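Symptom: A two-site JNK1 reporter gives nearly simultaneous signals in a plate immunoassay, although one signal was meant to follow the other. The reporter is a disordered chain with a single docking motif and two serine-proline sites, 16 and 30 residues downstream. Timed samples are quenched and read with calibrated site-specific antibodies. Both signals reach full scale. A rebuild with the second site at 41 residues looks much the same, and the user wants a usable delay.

Likely cause: Both sites carry the faster acceptor. Between roughly 13 and 43 residues downstream, JNK1 responds mainly to acceptor identity and neighbouring sequence, so a longer linker buys little delay.

Remedy: Keep serine at the early site and change the late one to threonine, retaining both prolines. Give them the same flanks, since favourable surroundings can make a threonine outrun a serine. Recalibrate with antibodies that recognise the altered sites. Avoid moving the late site ahead of the docking motif, where it will be strongly suppressed and may never fill.

Verification: Fit each calibrated time course to p(t) = 1 − exp(−kt) and calculate r = k_fast/k_slow. When the early site is 90% occupied, the late one stands at 1 − 0.1^(1/r), or 21% for r = 10. Allow about 3/k_slow for it to reach 95%.

Limits: This guidance rests largely on one scaffold, and other laboratories report mixed results. Test it by exchanging the two acceptors in your reporter and checking that the signals change order.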